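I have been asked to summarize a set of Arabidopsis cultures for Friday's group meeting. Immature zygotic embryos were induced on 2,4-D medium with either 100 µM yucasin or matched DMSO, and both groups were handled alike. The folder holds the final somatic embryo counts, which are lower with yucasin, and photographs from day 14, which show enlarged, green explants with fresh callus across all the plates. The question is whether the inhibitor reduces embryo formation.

The usual approach is to compare embryo yields directly, and its flaw is that dead explants also yield nothing. That matters when freshly dissected embryos go straight onto yucasin, which can kill them all unless they first spend a day without it. Here, though, the photographs show that the treated explants were alive and growing at the end of induction, so death cannot explain the lower counts. I will compare yield per explant across replicate plates as usual and report that yucasin reduced embryo formation in living tissue.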